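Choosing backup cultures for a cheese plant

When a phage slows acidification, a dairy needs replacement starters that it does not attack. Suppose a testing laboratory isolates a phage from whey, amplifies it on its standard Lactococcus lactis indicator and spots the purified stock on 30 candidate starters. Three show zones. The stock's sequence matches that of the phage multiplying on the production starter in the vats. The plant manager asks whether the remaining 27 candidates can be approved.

Approving all 27 could put susceptible cultures into the vats. The screen describes particles made by the indicator, whereas the factory's particles are made by the production starter. A change of producer can turn inhibition of one strain in ten into inhibition of most of a panel. Matching sequences, careful purification and even matching restriction-modification genes in the producers give no assurance otherwise. Host-dependent DNA methylation, one possible cause, would escape all three checks.

Grow the plaque-purified phage separately on the indicator and the production starter. Equalise the titres and spot both stocks on all candidates in triplicate, recording clear, turbid and absent zones. Base approval chiefly on the stock from the production starter.

Where zones appear, plate dilutions and calculate efficiency of plating as the titre on the candidate divided by the titre on one common reference strain. This separates productive infection from clearing by a concentrated dose.

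Shift sizes from other species cannot be assumed for lactococci, and candidates lacking the receptor should remain resistant. The paired test shows how much the list really changes.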